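When an inhibitor alters two processes that feed one signal, both changes get attributed to the one you had in mind.

Microbiologists add aminooxyacetate to cut hydrogen sulfide production, and can get more gas instead. The compound probably also stops enzymes that use sulfide up, while other producers carry on, so the balance shifts the unexpected way.

Biochemists block the formation of membrane-damaging amyloid clusters on fibrils, and assume that whatever activity vanishes arose there. But the inhibitor can also disarm finished clusters made from free protein, so the fibril route is overrated.

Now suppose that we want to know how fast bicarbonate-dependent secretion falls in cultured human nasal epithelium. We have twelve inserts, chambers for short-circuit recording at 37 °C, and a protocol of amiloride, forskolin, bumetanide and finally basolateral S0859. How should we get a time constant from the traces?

Current is our shared signal, and S0859 our possibly double-acting inhibitor. In bronchial cultures it causes a small, temporary rise, resistant to CFTR block but sensitive to CaCCinh-A01, probably through calcium-activated chloride channels. If nasal cells do likewise, we would underestimate early inhibition.

So first compare S0859 with vehicle under CFTRinh-172. If they match, fit normally. If there is a brief rise, we can wait it out, unlike those other side effects, and fit afterwards. We can also suppress it with CaCCinh-A01, provided we confirm that it goes and that CFTR current stays. Or we can subtract the blocked trace, but only when it comes back to baseline. If it settles lower, subtraction would take real inhibition with it, so use the later window.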